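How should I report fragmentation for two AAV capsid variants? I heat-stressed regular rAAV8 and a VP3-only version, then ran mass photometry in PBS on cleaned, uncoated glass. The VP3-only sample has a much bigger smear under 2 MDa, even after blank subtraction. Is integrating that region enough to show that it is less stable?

Restore the negative masses and compare unbinding/(binding + unbinding) in mirrored capsid windows for both variants, heated and untreated. If the smear on both sides of zero follows that ratio, suspect transient capsid contacts, which no blank contains.

Heated regular capsids stick to glass, probably through exposed VP1/VP2 regions, and lose this background. VP3-only capsids keep unbinding, so they can look worse without being less stable. Subtracting unheated controls also fails because adhesion changes. Report fragments only if sedimentation velocity confirms them, and check genome-sized peaks with nuclease, since heat can release real DNA.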